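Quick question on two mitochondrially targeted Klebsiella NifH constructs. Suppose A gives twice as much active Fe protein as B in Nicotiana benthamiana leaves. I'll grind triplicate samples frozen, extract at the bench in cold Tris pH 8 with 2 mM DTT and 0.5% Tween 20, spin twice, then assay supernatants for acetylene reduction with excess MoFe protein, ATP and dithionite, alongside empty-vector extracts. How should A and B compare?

My first instinct is that, with MoFe protein in excess, ethylene should track active Fe protein, so any extraction loss would cancel and leave A at twice B. But that requires a measurable fraction to survive, and these samples are being extracted in air.

The Fe protein carries an exposed [4Fe-4S] cluster between its subunits, and oxygen destroys its activity irreversibly, with a half-life of roughly a minute or less. Respiring mitochondria may shelter it in the leaf, but that protection ends when the powder thaws into aerated detergent buffer. Would cold and DTT save it? Cold buffer holds more oxygen, and 2 mM DTT removes it far too slowly. Extraction and two spins will take perhaps 20 to 30 minutes. Even if chilling stretched the half-life to three minutes, only about 0.1 to 1% would remain, from what is probably a small amount to begin with. Dithionite in the assay can reduce intact clusters, but it cannot rebuild destroyed ones.

Then I ask what the comparison controls for. Empty-vector extract measures background ethylene from the leaf material, acetylene and MoFe preparation, but it has no Fe protein to lose, so it cannot reveal the damage. Purified Fe protein added directly to the assay would also look fine, having skipped the extraction. Any trace surviving in A or B would depend as much on handling time as on the construct.

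So I expect A and B both to read at or near empty-vector background, with the real twofold difference invisible. I would transfer the frozen powder into an anaerobic chamber, extract in degassed buffer with about 2 mM fresh dithionite, spin in sealed tubes and assay under argon. I would also spike purified Fe protein into empty-vector powder before extraction to measure recovery. If that survives and the assay is linear with extract volume, A should give about twice B's background-subtracted activity.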